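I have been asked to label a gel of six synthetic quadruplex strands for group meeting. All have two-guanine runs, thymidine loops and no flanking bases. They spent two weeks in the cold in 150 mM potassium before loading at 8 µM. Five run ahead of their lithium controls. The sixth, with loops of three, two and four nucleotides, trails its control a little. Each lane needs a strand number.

Writing "dimer" over lane six could double its true strand count. Loop topology alone can hold a two-tetrad monomer that far back, and these loops suggest the slow anticlockwise chair. That pattern has few examples behind it, so I need evidence from this sample.

I'll start by heating and cooling it at 8 µM, following 295 nm at 0.2°C per minute. Hysteresis would point to multimers, though its absence would only support a monomer.

Next I want an imino spectrum. Eight peaks won't settle anything, since a symmetric dimer also gives eight. Several above 12.0 ppm, with all signals vanishing immediately in D2O, would indicate one strand. Peaks mostly below 11.7 ppm, some surviving overnight, would indicate more.

What if I see both? I'll dilute the DNA tenfold and, separately, the potassium tenfold, watching for the monomer peaks to gain share. I must remember that NMR at 400 µM is fifty times more concentrated than my gel sample and may show multimers that hardly exist there. For now, lane six stays unassigned.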